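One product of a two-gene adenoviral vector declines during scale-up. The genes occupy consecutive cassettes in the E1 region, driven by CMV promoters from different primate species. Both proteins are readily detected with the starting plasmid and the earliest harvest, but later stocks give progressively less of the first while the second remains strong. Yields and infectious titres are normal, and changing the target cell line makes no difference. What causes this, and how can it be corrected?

The likeliest cause is homologous recombination between the two CMV promoters. Primate CMV promoters share enough sequence to act as direct repeats, so a crossover deletes the first gene and leaves a hybrid promoter driving the second. The deleted virus remains infectious and can outgrow the original, especially if the first product burdens the producer cells.

To confirm this, run PCR across both cassettes on the plasmid and on early and late stocks, then sequence any shorter product. Quantify each gene against hexon by ddPCR or qPCR, because endpoint PCR favours deletions. If copy numbers match, sequence the first cassette for an inactivating mutation.

The durable correction is to rebuild with unrelated promoters, such as CMV and EF1α, and different polyadenylation signals. CAG is a poor partner because it contains the CMV enhancer. A single promoter with a 2A peptide saves space if the proteins tolerate extra residues, while an IRES suits cases where lower expression of the second is acceptable. If the first product is toxic, also repress it during production using a tet operator promoter and TetR-expressing cells.

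Meanwhile, plaque-purify the earliest harvest, bank a verified seed and keep amplification to two or three passages. Check every lot for gene ratio and both proteins, since titre will not reveal a recurrence.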